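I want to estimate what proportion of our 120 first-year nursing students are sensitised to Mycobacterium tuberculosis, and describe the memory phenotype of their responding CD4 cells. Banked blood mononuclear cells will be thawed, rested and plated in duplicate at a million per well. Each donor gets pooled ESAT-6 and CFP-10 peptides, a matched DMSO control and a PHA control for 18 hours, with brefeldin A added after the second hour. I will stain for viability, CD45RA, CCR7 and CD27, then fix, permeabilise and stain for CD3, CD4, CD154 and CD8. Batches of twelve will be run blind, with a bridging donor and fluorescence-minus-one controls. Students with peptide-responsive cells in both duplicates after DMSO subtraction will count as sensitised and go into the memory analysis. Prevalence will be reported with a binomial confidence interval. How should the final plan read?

My whole classification rests on CD154. Brefeldin A keeps it from reaching the surface, but I stain after permeabilisation, so that is fine. BCG vaccination should not confuse matters, because BCG lacks ESAT-6 and CFP-10. Thawing and culture may shift CCR7 somewhat, though resting and uniform handling should keep donors comparable.

What worries me is that CD154 alone has a background in unstimulated CD4 cells, while true responses may be only a few hundredths of a percent. If I acquire 150,000 CD4 cells and background is 0.05%, that is 75 events, and the difference between two wells will fluctuate by about twelve from counting alone. With any positive remainder accepted, an unsensitised student could pass in both duplicates roughly a quarter to a third of the time. I do not know my actual background, but in a cohort where most are probably unsensitised, false positives could easily outnumber true ones, although labs differ on whether CD154 alone really overcounts sensitisation. The binomial interval would not reveal this, and fluorescence-minus-one controls do not measure biological background. Subtraction also cannot tell me which individual cells are specific, so background cells could distort the memory profile even in real responders.

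I will add IFN-γ, TNF and IL-2 to the intracellular stain and define responding cells as CD154-positive with at least one cytokine, which should cut background sharply without selecting only IFN-γ producers. I will also fix the positivity rule before unblinding: each peptide well must contain at least twenty such events, at a frequency at least three times the donor's DMSO value and at least 0.01% of CD4 cells after subtraction, with failed PHA or too few cells counted as indeterminate. The rest runs as written, with prevalence and its interval reported among evaluable students, and memory phenotype described only for the co-expressing cells of those who pass.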